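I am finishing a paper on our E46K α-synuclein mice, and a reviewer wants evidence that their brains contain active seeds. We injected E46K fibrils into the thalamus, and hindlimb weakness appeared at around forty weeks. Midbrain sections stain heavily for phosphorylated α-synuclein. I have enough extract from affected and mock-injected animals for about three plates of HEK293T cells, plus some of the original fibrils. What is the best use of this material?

The natural first move is to make an E46K–YFP reporter and confirm that your fibrils seed it. It could pass that test and still miss your brain extracts entirely. Seeds that accumulate over months in neurons may grow too slowly to persist in cells that split every day.

Use the full-length E46K,A53T double mutant fused to YFP instead. It keeps the matching residue and adds a mutation that hastens aggregation.

Spend plate one comparing the single and double mutants on heavily stained and mock brains. This check is worthwhile because the advice rests on little evidence and the mechanism is unconfirmed. Read total aggregate fluorescence over cell count at about four days, against each line's own mock values. Expect considerable variation among positive animals.

Use plate two for the whole cohort on the better line, alongside a fibril dilution series. Show the reviewer that injected mass × brain fraction loaded ÷ well volume is comfortably below the detection limit, if it is, to exclude surviving inoculum.

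Save plate three for repeats, and compare any negatives with staining and an insoluble α-synuclein blot before believing them.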